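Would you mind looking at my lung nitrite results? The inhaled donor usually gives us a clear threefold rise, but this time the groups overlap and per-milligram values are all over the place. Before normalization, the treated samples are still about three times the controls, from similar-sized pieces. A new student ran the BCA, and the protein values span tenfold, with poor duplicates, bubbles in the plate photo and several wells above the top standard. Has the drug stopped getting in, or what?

The drug is almost certainly still getting in. Your raw nitrite shows the usual threefold rise, and dividing by unreliable protein values would explain the scatter. Bubbles distort absorbance, and readings above the top standard can't be trusted.

1. Rerun the BCA on leftover homogenate, clarified and mixed, with fresh standards in matching buffer.
2. Try 1:5, 1:10 and 1:20 dilutions in triplicate, using only readings within the curve.
3. Have someone experienced pipette alongside the student, and pop any bubbles before reading.
4. Renormalize your existing nitrite values once replicates agree within about 10%.

Similar pieces should give protein values within roughly twofold. If a clean rerun still spans tenfold, check homogenization and buffer volumes. If no homogenate remains, normalize to recorded wet weights, or report the raw concentrations with that caveat.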